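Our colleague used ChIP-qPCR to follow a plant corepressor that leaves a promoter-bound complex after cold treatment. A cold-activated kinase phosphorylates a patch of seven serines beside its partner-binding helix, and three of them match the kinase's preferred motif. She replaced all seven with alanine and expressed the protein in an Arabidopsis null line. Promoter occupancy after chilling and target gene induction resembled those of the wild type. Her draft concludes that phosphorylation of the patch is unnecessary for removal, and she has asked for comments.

Mutate just the three motif-matching serines and test that protein beside the seven-site version before keeping this conclusion. The draft assumes that a larger mutation must reveal any defect a smaller one would cause. Next to a binding helix, that need not hold. The additional alanines could leave enough binding for repression while allowing the corepressor to be displaced without phosphorylation. Both readouts could then look entirely normal.

I recommend the following revision.

1. Generate the comparison lines together. Besides the triple mutant, include overlapping pairs of its sites, the triple with one adjacent serine, and the four other serines alone to probe their role in binding. Add a version with glutamate at the three motif positions.
2. Select lines with similar protein levels. Measure occupancy and transcripts before and during chilling, including the wild type, the null and the existing mutant.
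3. Concentrate on the variant that persists most at the promoter, even if it carries only two changes. A real removal defect should also delay gene induction and may interfere in wild-type plants when overexpressed. Glutamates should ease these effects, although they do not always substitute for phosphate.
4. Incubate the partial and complete mutants with purified kinase. If the complete mutant is less phosphorylated yet behaves more normally, it has probably sidestepped the control.
5. Examine that explanation by extracting nuclei with increasing salt, or by asking whether the protein still leaves when the kinase is depleted.
6. If retention is slight and a neighbouring subunit is known to help evict the corepressor, combine the partial mutants with a mild allele of that subunit.

Her interpretation may survive. The concern derives from a single ribosome assembly factor, for which weaker binding remains an inference. For now, the draft can say only that the seven-alanine protein supports apparently normal regulation.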